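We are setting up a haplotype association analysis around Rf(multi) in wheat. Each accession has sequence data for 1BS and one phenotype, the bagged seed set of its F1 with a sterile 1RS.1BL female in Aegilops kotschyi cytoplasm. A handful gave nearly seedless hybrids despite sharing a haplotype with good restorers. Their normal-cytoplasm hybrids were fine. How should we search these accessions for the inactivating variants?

Establish that the alleles are inactive before searching. Your phenotype belongs to a whole hybrid, and a 1BS arm that appears useless there can restore normally in the next backcross without gaining a copy. Coding these accessions as null could send you after mutations that do not exist. Good fertility in normal cytoplasm does nothing to map the failure to 1BS.

Use each seedless hybrid as the seed parent in a cross with the 1RS.1BL maintainer. Your markers should find 1B + 1RS.1BL in roughly half the seedlings. Raise these with the sterile female, normal-cytoplasm checks and a proven restorer at one dose, then record seeds per spikelet on every plant's bagged heads. Recode accessions that approach the restorer's value, usually about 2, as functional. Avoid substituting F2 ratios, since pollen without the restorer competes poorly and sterile segregants can be scarce.

I would expect recovery, but the behavior is thinly documented and its cause is unknown. Pursue variants in accessions whose sterility survives repeated backcrossing and a change of tester, as a true deletion's would.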